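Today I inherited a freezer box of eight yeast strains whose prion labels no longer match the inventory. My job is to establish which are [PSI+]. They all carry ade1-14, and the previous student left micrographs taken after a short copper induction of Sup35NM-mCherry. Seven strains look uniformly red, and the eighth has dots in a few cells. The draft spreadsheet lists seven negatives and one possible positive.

First I need to repeat the imaging with Sup35NM-GFP, with an authenticated [PSI+] strain carrying the same plasmid. The old pictures can't exclude the prion, since carriers mostly appear uniform with mCherry. That red haze is probably clipped reporter that still shines but can no longer join aggregates. All eight entries stay open for now.

I'll include a [psi-][pin-] strain for background, add 50 µM copper sulfate to every culture, and image as soon as my positive has obvious dots. If it never develops them, I have an assay to fix and no negatives to report. Otherwise I'll divide dotted cells by total cells scored and see where each unknown falls relative to the two controls. Rings and rods get a separate column, as they may be fresh aggregation in a [psi-][PIN+] strain.

The ade1-14 allele gives me a check that needs no fluorescence. I'll passage each strain three times on 4 mM guanidine hydrochloride and compare suppression before and after. A real carrier should suppress the marker at first and lose that ability with treatment.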